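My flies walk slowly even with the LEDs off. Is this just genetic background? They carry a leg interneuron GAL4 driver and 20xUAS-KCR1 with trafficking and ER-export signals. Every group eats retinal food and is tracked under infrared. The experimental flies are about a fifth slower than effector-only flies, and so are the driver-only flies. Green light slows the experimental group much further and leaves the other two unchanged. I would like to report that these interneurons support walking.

Patterns like this arise when a driver insertion, or the background inherited with it, affects walking. Every group carrying that chromosome then shares the same offset, whether or not it makes an opsin.

Slow walking in darkness can also come from a strongly expressed opsin with trafficking and export signals. Aion at 20xUAS carries that risk in larvae, and KCR1 lines deserve checking too. The warning sign is a deficit in driver-plus-opsin animals that neither genetic control accounts for. You would then rule out stray light and, if the deficit remained, reduce expression.

Here, your driver-only flies make no KCR1 and are just as slow. Adding the opsin costs no further speed, so your background explanation fits, and fewer UAS repeats would not remove the offset.

Carry on with this line. Subtract each fly's dark speed from its lit speed, and compare those changes between the experimental group and each control. Show the raw speeds too, and mention the slower driver background. The additional slowing under light supports your conclusion about the interneurons.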